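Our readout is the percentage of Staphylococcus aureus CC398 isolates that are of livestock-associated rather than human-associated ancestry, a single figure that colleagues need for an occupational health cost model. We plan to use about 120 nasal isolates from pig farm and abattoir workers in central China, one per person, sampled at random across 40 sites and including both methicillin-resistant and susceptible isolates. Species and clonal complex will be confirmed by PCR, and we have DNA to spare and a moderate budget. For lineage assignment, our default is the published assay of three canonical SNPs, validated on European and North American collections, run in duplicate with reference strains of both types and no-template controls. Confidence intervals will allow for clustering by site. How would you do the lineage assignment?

The required figure concerns ancestry, whereas the assay registers the bases at three positions. Those bases stand in for ancestry because they separated the livestock and human groups in the validation collections. The percentage is correct only if they also separate the lineages carried by these workers.

Several errors are already covered. PCR confirmation excludes other species and clonal complexes, duplicates and controls catch technical failures, and random sampling with one isolate per person and clustered intervals handles representativeness and dependence.

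Transfer to central China is not covered. CC398 in China includes substantial human-associated diversity, and local branches may be poorly represented in European and North American collections. A livestock-associated branch that split off before the marker mutations arose would read as human. A human-associated branch sharing those mutations would read as livestock. Because the three SNPs are inherited together in a largely clonal organism, they could agree perfectly and still mislead. Duplicates would repeat the error, and the reference strains would behave normally.

The size of this risk is unknown, but it could matter. With 120 isolates, the sampling margin is about nine percentage points near 50%, before clustering. One misassigned local clone of 20 isolates would shift the estimate by 17 points, and the confidence interval would give no warning.

Adding scn and tet(M) would not settle the matter, since both sit on mobile elements that can be gained or lost. Sequencing a subset could miss a clone confined to a few sites, while sequencing 120 small bacterial genomes should fit a moderate budget, and the DNA is available.

Lineage should therefore be assigned by whole-genome sequencing of all isolates, using a recombination-masked core-genome phylogeny that includes public Chinese and international genomes of known host origin. Report the livestock-associated percentage with its site-adjusted interval, carrying any unplaceable isolates as a range.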